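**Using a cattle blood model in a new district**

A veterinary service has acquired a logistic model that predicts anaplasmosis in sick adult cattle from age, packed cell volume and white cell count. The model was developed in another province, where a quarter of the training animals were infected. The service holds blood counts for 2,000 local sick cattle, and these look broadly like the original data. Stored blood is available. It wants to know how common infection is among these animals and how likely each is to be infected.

Prevalence should be measured by confirmatory testing of stored samples, selected at random regardless of score. For prevalence π and a 95% margin d, test n = 3.84π(1 − π)/d² animals. About 100 give ±10 percentage points, and 400 give ±5.

It is tempting to infer prevalence from scores alone. However, expectation-maximisation and confusion-matrix inversion assume that infected and uninfected cattle each have unchanged predictor distributions between provinces. Breed, other parasites or a different analyser can shift scores slightly, and both methods magnify such shifts into false prevalence differences. Averaging the predictions avoids that magnification but leans towards the training prevalence.

With π measured, convert each prediction p to q using logit(q) = logit(p) + logit(π) − logit(0.25), where logit(x) = ln[x/(1 − x)]. Apply this only to ages represented in training.

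Improvement is not guaranteed, and experience from human disease may not carry over to cattle. Compare calibration plots and deviance before and after adjustment on held-out confirmed animals. If miscalibration persists, refit the intercept and slope on logit(p). Finally, choose the treatment threshold locally.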